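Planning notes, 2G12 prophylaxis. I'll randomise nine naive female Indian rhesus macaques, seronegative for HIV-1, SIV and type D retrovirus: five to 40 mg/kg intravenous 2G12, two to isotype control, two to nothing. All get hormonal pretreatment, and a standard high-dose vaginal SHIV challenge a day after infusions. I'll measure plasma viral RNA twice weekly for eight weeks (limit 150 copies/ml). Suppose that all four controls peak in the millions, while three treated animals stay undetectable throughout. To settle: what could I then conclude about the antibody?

The first alternative to consider is that the three animals simply escaped a patchy challenge. Vaginal exposure can fail, but hormonal pretreatment thins the epithelium and makes a high dose reliably infectious, and all four controls confirm that your stock and procedure worked. If each exposure took roughly 90% of the time, three or more misses among five would occur about 1% of the time. Take would have to be nearer 50 to 60% to explain them comfortably, which is unlikely in this model. That argument does lean on the challenge's established reliability, because your counts alone, two of five infected against four of four, give a one-sided Fisher p of about 0.12.

The other possibility is that 2G12 is holding an infection below 150 copies/ml. It would have to keep virus more than four logs below control peaks at all sixteen samplings, while its own concentration fell through several half-lives. A single antibody that is readily escaped by loss of a glycan is unlikely to do that to an established infection. Late or blunted viraemia would be much more likely, and your schedule would detect it. A small silent focus remains possible, but matters mainly if you want to claim sterilising immunity.

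You could reasonably conclude that 2G12, given at 40 mg/kg a day beforehand, very probably protected three of five animals from detectable systemic infection with this SHIV. The infected isotype controls argue against a nonspecific effect of infused IgG. Assuming the other two treated animals became viraemic, protection was partial, and 60% is only a rough estimate of its size. The experiment would not establish the minimum protective dose, breadth against other strains, or the relative roles of neutralisation and Fc functions. To strengthen the claim to absence of infection, check for SIV Gag seroconversion and cell-associated viral DNA after the antibody has waned.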